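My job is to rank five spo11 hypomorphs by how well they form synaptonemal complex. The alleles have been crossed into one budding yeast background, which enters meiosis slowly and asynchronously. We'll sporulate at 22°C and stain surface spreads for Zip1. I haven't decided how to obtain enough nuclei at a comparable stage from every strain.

Background modifiers would be most people's first concern, but these strains share a background.

The asynchrony tempts me to wait until everything has piled up at one endpoint. Yet waiting lets laggards close the gap, erasing the difference of interest. Boxes of insect larvae on different moist feeds can differ greatly in temperature midway through rearing and still match at harvest.

Deleting NDT80 would give my laggards that opportunity, probably because feeble Spo11 goes on cutting. Long, cold arrest brings some severe mutants from almost no synapsis to some in most nuclei, while others hardly move. I suspect the same at 22°C, in which case even my rank order could be wrong.

So I'll keep NDT80 intact and match stages by staining. Each strain gets a pilot around 24 hours to locate its peak of Red1-positive nuclei and synapsis. At that peak I'll score at least 100 Red1-positive nuclei, reporting the fraction with two or more Zip1 lines. If they're scarce, I'll scan more spreads.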